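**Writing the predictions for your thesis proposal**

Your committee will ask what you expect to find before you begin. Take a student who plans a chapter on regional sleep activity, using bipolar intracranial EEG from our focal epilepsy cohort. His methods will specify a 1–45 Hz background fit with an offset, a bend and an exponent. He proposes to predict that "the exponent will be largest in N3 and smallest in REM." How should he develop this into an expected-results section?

1. **Rewrite the main prediction around the bend, or knee.** A suitable sentence is "Knee frequency will be highest in wakefulness and lower in N3 than in N2 or REM." His draft borrows an expectation from straight-line fits. With his model, the exponent is much the same in all three sleep stages, so he would be staking the chapter on the wrong parameter.

2. **Give each exponent its own prediction.** The knee-model exponent should be similar throughout sleep and higher in wakefulness. The straight-line exponent should differ among N2, N3 and REM. These are compatible, since a line drawn across a bend tilts more as the bend moves down.

3. **Leave N2 and REM unranked by knee.** No knee difference between them has been established.

4. **Define the measures so that the predictions are testable.** State log10 P(f) = b − log10(k + f^χ), with offset b, exponent χ and knee frequency k^(1/χ). Add the straight, or fixed, model by making k zero.

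5. **Commit to settings now, so that results cannot steer them.** Specify Welch spectra with half-overlapping, 15-second Hamming windows. Give specparam a limit of eight peaks, widths from 1 to 12 Hz, minimum height 0 and threshold 2.

6. **Say how the extra parameter will be justified.** Compare BIC = N·ln(MSE) + p·ln(N) stage by stage, where N is the frequency-bin count and MSE is mean squared error. With m peaks, p is 3m + 2 for the line and 3m + 3 for the curve. The lower score wins, only weakly if the gap is under 2. A win for the line means using its exponent.

7. **Set the conditions for claiming a knee shift.** Lines fitted well below and above the knee must show plateaus and matching upper slopes across sleep stages, since a shift implies that shape. If they do not, he reports both slopes. A failed or impossible check leaves the knee descriptive.

8. **Sketch the figure to match.** Put knee frequency by stage in the main panel, with one supporting panel for each exponent.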